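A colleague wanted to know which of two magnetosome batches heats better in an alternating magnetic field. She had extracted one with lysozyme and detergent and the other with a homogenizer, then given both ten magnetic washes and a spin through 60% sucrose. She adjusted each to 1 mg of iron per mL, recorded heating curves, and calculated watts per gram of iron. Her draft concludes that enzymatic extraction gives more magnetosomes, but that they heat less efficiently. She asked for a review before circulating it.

Both conclusions depend on the iron belonging to free magnetosomes, and that has not been established. Unbroken cells are magnetic and can survive all ten washes and the cushion. Only about 25–45% of their iron may be magnetite. Broken cells lose the remainder during washing, while intact cells deliver it to the assay. Weaker lysis can therefore raise the apparent yield and lower the watts per gram at the same time.

I recommend the following work before the draft goes out.

1. Above all, establish each batch's unlysed fraction, u. Count cells with a permeant DNA stain in samples from before and after disruption, and divide the second count by the first, allowing for dilution. If no samples were saved, repeat the extraction.

2. Search many low-magnification electron microscopy fields of both products for whole cells.

3. Calculate the ratio of measured iron to free magnetosome iron as 1 + k × u / [f × (1 − u)]. Let k, the recovery of cells relative to free magnetosomes, run from 0 to 1. Let f, magnetite's share of cellular iron, run from 0.25 to 0.45. With equal recovery, 90% lysis gives an excess of about 25–45%. A yield advantage within the calculated range should not be claimed.

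4. Because this is a mass balance and has not been validated as a correction, test it. Thoroughly disrupt and rewash one aliquot, and only rewash another. Extra iron loss together with disappearing cells supports carryover.

5. If cells remain, disrupt mechanically and purify again. Homogenization suits this project because it tends to preserve chains, which affect heating. Confirm that the cells are gone, then repeat both the iron assay and the heating curves.

With nearly complete lysis and clean products, watts per gram of iron is a fair comparison, though the report should mention any added processing.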